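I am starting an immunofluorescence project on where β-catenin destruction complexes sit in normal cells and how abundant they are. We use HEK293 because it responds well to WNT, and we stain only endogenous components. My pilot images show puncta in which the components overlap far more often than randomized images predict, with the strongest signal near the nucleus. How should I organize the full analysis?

For a question about normal cells, your best move is to choose a line with intact WNT signaling and no adenoviral E1B-55k. HEK293 makes this protein continuously, and it draws native AXIN1, APC, DVL2 and tankyrase into an aggregate beside the nucleus, generally one per cell and 1–4 µm in diameter. That artificial body contains true overlap, so randomization will not expose it.

If you must keep HEK293, add an E1B-55k antibody and count the bodies yourself. Their prominence differs among labs, and perinuclear puncta can have other origins. Use E1B-negative cells to set the cutoff, build a three-dimensional mask, fill its hollow centers, and allow a margin for optical resolution and channel alignment. Give puncta touching the mask their own category, then set the threshold for weaker puncta without them.

Next, compare two separate E1B-55k siRNAs with a control, blotting after about three days and masking leftover rods. Record aggregates, candidate foci and diffuse staining in 100 or more cells per group. Finally, verify your conclusions in an unrelated E1B-free line, because excluding an aggregate does not undo the sequestration.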